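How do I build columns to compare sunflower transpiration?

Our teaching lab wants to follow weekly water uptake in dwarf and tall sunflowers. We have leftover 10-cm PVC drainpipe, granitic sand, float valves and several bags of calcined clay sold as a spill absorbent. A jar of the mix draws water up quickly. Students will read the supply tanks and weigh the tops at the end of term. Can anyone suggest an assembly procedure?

Add polyethylene tubing to your shopping list, and try out that absorbent on living plants before term starts.

The tubing lines the rooting pipes. It may seem pointless when you only weigh tops, but soybean wick-watered in bare PVC can turn out stunted with shallow roots. Nobody can promise that sunflower does the same, as the evidence covers one soybean system and the mechanism is unsettled. Use liners everywhere, including any border plants, unless replicated lined and bare pipes give you similar shoot weights and root depths.

As for the absorbent, your jar only demonstrates wicking. Some calcined clay mixes move water well yet leave plants spotted with dead tissue or kill them early. Take a few sunflowers all the way to maturity in yours.

Then assemble the columns like this.

1. Use six buckets of sand for every four of clay.
2. Cut a 40–60 cm base and cap its bottom. Put 5 cm of gravel at the inlet and top up with mix. Plumb in a sight tube and a tank-fed float valve.
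3. Cover it with 36-µm nylon mesh and join on 50 cm of pipe.
4. Line that upper pipe, keeping the bottom open so the mix meets the mesh. Knock the side as you fill.
5. Hold the water 2 cm below the mesh, drench from above, and wait about four days for moisture to level off.
6. Plant, cover until seedlings appear, and add 1 cm of gravel.

Have students multiply the tank's drop in centimeters by its cross-sectional area in square centimeters to get milliliters. Skip about four days whenever you move the water table. Moisture profiles should hold steady, and tanks should barely fall after the tops come off.

Finally, look at a few root systems. If growth is poor, check liners and clay first. Then see whether the surface is too dry, since shorter pipes may help.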